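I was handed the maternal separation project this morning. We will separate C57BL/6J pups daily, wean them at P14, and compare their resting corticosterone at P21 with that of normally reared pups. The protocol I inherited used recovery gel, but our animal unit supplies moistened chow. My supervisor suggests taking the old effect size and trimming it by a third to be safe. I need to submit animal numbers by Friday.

Trimming assumes that some effect survives the food change, and I cannot assume that. Incomplete gel can leave pups underweight with high corticosterone, possibly through malnutrition, whereas chow can leave both measures near normal. The evidence is narrow, so I will check the old gel's composition and pilot controls against separated pups on each food, with several litters apiece. Using the chow difference and the SD of litter means, I need about 16 × (SD/difference)² litters per group. If that difference is near zero, I will consider measuring stress reactivity instead.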